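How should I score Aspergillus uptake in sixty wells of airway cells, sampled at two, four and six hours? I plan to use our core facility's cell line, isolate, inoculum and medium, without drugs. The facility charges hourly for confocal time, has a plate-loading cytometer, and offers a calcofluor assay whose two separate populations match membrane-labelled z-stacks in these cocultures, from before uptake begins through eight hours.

Any assay that infers location from weak staining depends on exposed targets staying bright, and living targets can lose that brightness under stress. With some epithelial cultures, conidia turn out dim while still outside, probably because their germination is arrested. Gates from cell-free wells then make uptake look much too high.

For that error to arise, external conidia must fall into the dim population. The flow result would then exceed the imaging result, most plainly before anything has been engulfed. Your facility's assay agrees with imaging at that stage and across your whole time window, under the conditions you will use.

Go ahead with flow cytometry. Add calcofluor to the live wells, follow the established washing, lysis and gating steps, and report the dim population as internalized.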